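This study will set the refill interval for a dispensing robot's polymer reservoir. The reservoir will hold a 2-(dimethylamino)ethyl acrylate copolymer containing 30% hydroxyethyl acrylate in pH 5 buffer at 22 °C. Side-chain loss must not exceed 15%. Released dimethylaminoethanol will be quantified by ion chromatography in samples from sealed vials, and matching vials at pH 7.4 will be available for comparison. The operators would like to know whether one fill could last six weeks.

The interval will be derived from early loss at pH 5. It will not be scaled from the pH 7.4 vials. Base catalysis predicts a 250-fold slowdown between those conditions, but in phosphate saline this copolymer gains only about tenfold, so scaling could make the interval at least ten times too long. We will assume the same shortfall in our buffer. A single six-week endpoint will not supply the rate either, because hydrolysis slows with time and the average understates the first days.

1. Prepare the vials in the actual reservoir formulation and keep them at 22 °C. Sample at dissolution, several times during the first day, and daily for a week, recording pH each time. If pH drifts, strengthen the buffer and restart.

2. Separate the polymer from each sample and analyze it promptly, so that hydrolysis does not continue in the instrument queue. Establish the assay error from replicates and standards.

3. Divide the moles of released dimethylaminoethanol by the original moles of amine side chains to obtain x. Plot −ln(1 − x) against time.

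4. Fit a slope k1 before a breakpoint t1 near one day, and a slope k2 after it. Treat k1 as rough if the early losses are close to the assay error.

5. Convert the allowance to a budget, B = −ln(1 − 0.15) = 0.163. The conservative interval is B/k1. If both slopes are resolved and B exceeds k1·t1, use t1 + (B − k1·t1)/k2 instead.

6. Hold a fresh fill in the reservoir for the proposed interval, measuring pH and loss at the start and the end.

We will adopt the interval if pH is steady and loss falls below 15% by more than the assay error. If the loss is any higher, we will schedule earlier refills and repeat step 6.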